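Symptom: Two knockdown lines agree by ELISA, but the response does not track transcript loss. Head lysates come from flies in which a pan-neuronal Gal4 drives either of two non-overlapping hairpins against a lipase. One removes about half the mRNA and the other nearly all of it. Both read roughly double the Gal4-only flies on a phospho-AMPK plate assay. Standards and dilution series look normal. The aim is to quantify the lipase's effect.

Likely cause: Both lines may be reporting hairpin expression. Driving even a targetless hairpin in neurons can increase head phospho-AMPK around two- to threefold. That change is already in the lysate, so replacing a blot with a plate does not remove it. Agreement between hairpins argues against sequence-specific off-targets but leaves this shared effect untouched.

Remedy: Repeat with the same Gal4 driving a GFP hairpin of matching design, insertion site and background. An empty landing site will not serve. Add two or three driven hairpins against genes unconnected with AMPK, alongside Gal4-only and undriven flies. Culture them together and put every genotype on each plate, measuring total AMPK and protein input as well.

After normalization, calculate two ratios:

Artifact = GFP hairpin / Gal4-only.

Lipase effect = lipase hairpin / GFP hairpin.

Test the second directly and give its confidence interval. Readings within the control hairpins' range leave the lipase's role open. Readings clearly beyond it merit confirmation with a mutant. The artifact's expected size rests on limited, tubulin-normalized blot evidence, so rely on your own first ratio.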